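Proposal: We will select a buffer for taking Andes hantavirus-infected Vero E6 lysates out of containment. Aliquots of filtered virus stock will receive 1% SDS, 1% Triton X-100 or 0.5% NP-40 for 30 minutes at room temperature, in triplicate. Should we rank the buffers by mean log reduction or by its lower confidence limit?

Review: Either statistic would describe a cleaned-up substitute for your samples, and such substitutes are often unusually susceptible. Targocil, an inhibitor of bacterial wall polymer export, works on staphylococci in broth but can inexplicably fail to prevent the polymer accumulating in serum. Filtered stock could mislead as broth does, endorsing a buffer that leaves your lysates infectious.

Indeed, unheated SDS performs well against free hantavirus but fails on infected monolayers, where the weaker denaturant NP-40 leaves nothing detectable. Test infected cells at your maximum load, starting with NP-40. Remove detergent, verify recovery of spiked virus, and culture for at least 7–9 days before an immunostained plaque assay. Because survivors multiply, those titres cannot give log reductions. Score pass or fail, rejecting any buffer with one positive replicate.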